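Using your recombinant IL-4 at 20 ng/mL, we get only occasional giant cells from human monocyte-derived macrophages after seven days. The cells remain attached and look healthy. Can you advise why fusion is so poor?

My best bet is that the cells are too sparse or the surface is unfavorable, since 20 ng/mL is normally enough IL-4. Fusion needs close contact, so aim for a nearly confluent layer, starting around 1 to 2 × 10^5 cells per well of a 96-well plate. Surfaces differ considerably, so compare your usual plastic with Permanox or RGD-coated glass.

Next, consider differentiation. Macrophages matured for a week in M-CSF can fuse poorly. Try adding IL-4 on day three, with or without 10 to 20 ng/mL GM-CSF, and replace the medium and cytokines every two to three days. Donors and serum lots also vary widely, so include two or three donors.

To check the IL-4, confirm that it is the human protein, since mouse IL-4 does not act on human cells. Store it in single-use aliquots with carrier protein. Increased CD206 after 48 hours, or STAT6 phosphorylation after 15 to 30 minutes, relative to untreated cells, shows that it is active. If neither responds, try a fresh vial and send us the lot number.

One plate comparing two densities with early and late IL-4 should be informative. Stain the nuclei and count cells with three or more, as phase contrast misses small giant cells. Concanavalin A at 5 to 10 µg/mL provides an independent check that the cells can fuse.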